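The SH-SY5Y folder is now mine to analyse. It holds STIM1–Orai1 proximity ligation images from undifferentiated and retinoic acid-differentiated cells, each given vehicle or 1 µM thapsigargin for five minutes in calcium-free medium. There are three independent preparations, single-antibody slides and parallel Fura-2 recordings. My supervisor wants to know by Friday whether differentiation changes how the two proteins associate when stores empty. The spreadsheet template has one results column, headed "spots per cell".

Filling in that column alone could make me call a responding culture unresponsive. As STIM1 and Orai1 collect at junctions, the spots may swell without becoming more numerous. Counts do climb in some labs, and the reason for the difference is untested, so I have to check ours.

The undifferentiated cells will be my reference. I'll compare count, area and intensity between vehicle and thapsigargin, then write down the most reproducible discriminator before opening the differentiated set.

That means drawing outlines without the spot channel, subtracting background and using one threshold per preparation, taken from the single-antibody slides and low enough to retain resting spots. In Analyze Particles I'll exclude tiny noise but leave big spots intact. Mean spot area is positive area divided by spot number, in µm², and stays blank for cells without spots.

Friday's figure will compare each culture's change from its own vehicle control across preparations. Before sending it, I'll nudge the threshold both ways, see whether intensity supports area, and compare the result with the Fura-2 calcium entry.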